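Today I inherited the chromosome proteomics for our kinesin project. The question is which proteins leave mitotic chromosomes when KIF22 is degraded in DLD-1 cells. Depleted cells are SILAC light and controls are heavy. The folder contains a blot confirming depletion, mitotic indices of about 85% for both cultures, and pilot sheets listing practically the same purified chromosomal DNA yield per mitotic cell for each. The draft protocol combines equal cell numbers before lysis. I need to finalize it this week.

Can I combine them that early? It goes wrong when a depletion weakens chromosomes, as condensin loss seems to, because fewer mutant chromosomes survive purification and their proteins all read low. That would call for separate isolations matched by DNA mass. But my pilot yields per mitotic cell agree, so these chromosomes are recovered equally well.

I will keep the draft, which has the advantage that both populations share every handling loss. I will mix equal cell numbers, purify them together, and read the light/heavy ratios as usual, expecting core histones near one.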